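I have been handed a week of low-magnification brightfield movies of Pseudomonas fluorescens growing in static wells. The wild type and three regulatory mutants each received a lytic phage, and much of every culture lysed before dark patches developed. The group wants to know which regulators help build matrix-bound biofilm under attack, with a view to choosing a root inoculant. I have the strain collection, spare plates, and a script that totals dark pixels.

My instinct is to avoid missing faint colonies, but overcounting could hurt more. After lysis, matrix-deficient cells can form large aggregates that wild type lacks, so the script could make a defective mutant look normal. I will grow a strain lacking essential matrix synthesis genes, with and without phage, and exclude whatever it forms. If its aggregates exceed wild-type colonies in size, one maximum object area can serve all wells. Otherwise, I need matrix labeling. Evidence across species is thin, so I will check in held-out wells that the infected null scores near zero and real colonies survive.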